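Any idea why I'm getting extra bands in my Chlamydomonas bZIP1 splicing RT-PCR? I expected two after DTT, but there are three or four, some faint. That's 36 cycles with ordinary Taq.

My best bet is heteroduplexes, at least for one of the extras. By 36 cycles the PCR has usually plateaued, and spliced and unspliced strands pair with each other. The looped hybrids run slowly, typically as one or two bands above the unspliced product. To check, dilute the product tenfold into fresh PCR mix, run three more cycles and compare similar amounts of DNA on a gel. Heteroduplexes should fade, and using 26 to 30 cycles should largely prevent them.

Mispriming comes next, since Chlamydomonas is GC-rich and ordinary Taq can extend primers during setup. Those bands usually show up in untreated cells too. Use a hot-start enzyme with 5% DMSO or 1 M betaine, and try an annealing gradient from 58 to 68°C.

A larger band could also be genomic DNA, especially if your primers span a conventional intron. It will appear in a no-RT control, and DNase treatment removes it. Anything fuzzy below about 80 bp that also appears with water is primer dimer.

Next time, run untreated, DTT, no-RT and water samples at 26, 29 and 32 cycles on 3% agarose. If a band persists, sequence it or move the primers. Hold off quantifying the current gel, because heteroduplexes contain both forms and skew the ratio.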